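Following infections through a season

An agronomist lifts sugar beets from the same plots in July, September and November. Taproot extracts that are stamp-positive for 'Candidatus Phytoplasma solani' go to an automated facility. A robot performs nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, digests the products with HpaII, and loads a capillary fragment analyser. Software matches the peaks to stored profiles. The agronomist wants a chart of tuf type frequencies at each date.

A chart drawn straight from the export could omit close to half the infections and label tuf-d as tuf-b. Both errors arise before electrophoresis: these primers often fail on beet taproots, and HpaII does not separate those two types, however precisely fragments are sized.

Add a check of the undigested product. Wherever the peak near 940 bp is tiny or absent, have the robot pick the source extract into a new plate for fusAF1/tufBR1 PCR, then semi-nested fusAF2/tufBR1 PCR. This can restore most missing samples, although experience is limited and recovery should be tallied for each date.

Split all products between an HpaII plate at 37°C and a TaiI plate at 65°C, the latter revealing tuf-d. Build separate tuf-a, tuf-b and tuf-d reference profiles for each primer system, because their products differ in length, and confirm that the analyser resolves the diagnostic fragments. Verify representative calls by sequencing.

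Plot the frequencies only after this second pass, showing infections that remain untyped as their own category.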